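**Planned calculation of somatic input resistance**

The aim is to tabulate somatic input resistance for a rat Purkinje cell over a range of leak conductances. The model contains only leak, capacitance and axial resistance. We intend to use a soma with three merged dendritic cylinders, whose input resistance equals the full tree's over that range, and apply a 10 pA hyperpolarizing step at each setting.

Standard collapse conserves axial resistance but shortens the dendrites, which costs an excitable Purkinje model its tonic phase at this size. That flaw matters when firing is being studied. Our model is passive, and the reduction matches the only quantity we need, so no firing mode can influence the answer. There is no reason to insert an active coupling compartment or fit potassium accumulation. We will keep the three cylinders, let the voltage settle after each step, and report input resistance as the voltage change divided by the injected current.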